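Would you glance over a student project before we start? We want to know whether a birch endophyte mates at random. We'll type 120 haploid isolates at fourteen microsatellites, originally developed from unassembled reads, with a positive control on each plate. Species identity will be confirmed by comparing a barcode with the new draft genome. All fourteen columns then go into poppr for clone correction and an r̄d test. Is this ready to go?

One assumption in there hasn't been examined, which is that every column carries its own piece of information. When two entries come from a single source, a test of independence will detect their common origin, and it can't tell that from the effect you hoped to study.

Unassembled reads from one genomic region can easily give rise to two primer pairs with different names. Recombination would almost never separate those markers, yet the permutations would do so every time. Your r̄d would err upward, and a freely mating endophyte might be written up as partly clonal. Clone correction wouldn't help, since it removes repeated isolates and leaves repeated loci.

I can't say that your panel is affected, but the ten published markers for *Lecanosticta acicola* are. MD1 contains MD11, and MD6 shares sequence with MD10, so at most eight are independent.

Have the student align all the primers or flanking sequences to your draft genome, and group any markers that are nested, overlapping or adjacent, remembering that separate contigs may still be linked. Take one per group, judging by scoring reliability, then completeness, then diversity. Define genotypes from that reduced set, and see that the accumulation curve reaches a plateau before clone-correcting. Run `ia` with 999 permutations on the full and corrected data, with the corrected result as primary. Finally, swap in the other member of each group, which should leave the conclusion unchanged.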